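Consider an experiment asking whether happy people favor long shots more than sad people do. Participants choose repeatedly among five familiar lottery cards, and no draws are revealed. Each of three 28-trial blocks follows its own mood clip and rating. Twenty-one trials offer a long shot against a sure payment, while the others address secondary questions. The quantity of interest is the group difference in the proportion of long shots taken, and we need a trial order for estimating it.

Let the first-block difference be d. Even when new clips renew mood ratings, each block may retain only a fraction λ of the previous choice effect, giving dλ^(b−1) in block b. Weighting by each block's share of critical trials, w_b, yields dR, where R = Σ w_b × λ^(b−1).

Standard errors shrink with the square root of sample size, so recruitment scales roughly as 1/R². Equal thirds with λ between 0.45 and 0.7 give R between 0.55 and 0.73, roughly tripling or doubling recruitment. Therefore, put all 21 trials in block one, making R = 1. These λ values are tentative, so check them against pilot choices.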